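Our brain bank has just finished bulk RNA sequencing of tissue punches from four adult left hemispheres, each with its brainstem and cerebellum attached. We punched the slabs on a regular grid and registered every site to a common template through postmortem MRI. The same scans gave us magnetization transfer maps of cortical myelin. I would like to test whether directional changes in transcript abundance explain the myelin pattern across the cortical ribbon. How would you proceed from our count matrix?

Fit partial least squares against position using punches from every structure, and narrow to the ribbon only when you map the scores. Sequencing leaves the anatomical reasoning intact. Cortical punches resemble one another, so a model confined to them has little contrast for finding axes that may span the brain. Deep and hindbrain punches supply that contrast.

Convert counts to library-normalized log expression, and adjust for donor across the entire set. Do not regress out structure. Center the genes and use standardized template coordinates (|x|, y, z) as the response. Choose the number of components by how well they predict held-out positions, also leaving out each brain in turn.

After refitting on all punches, extract the expression scores and interpolate the cortical ones onto the surface. Summarize scores and magnetization transfer in the same parcels, then fit one multiple regression.

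Support for the improvement comes from a single atlas, so verify it on your platform. Build a ribbon-only model, bootstrap the gap in R², and assess both models with spin tests and a baseline of coordinates alone.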